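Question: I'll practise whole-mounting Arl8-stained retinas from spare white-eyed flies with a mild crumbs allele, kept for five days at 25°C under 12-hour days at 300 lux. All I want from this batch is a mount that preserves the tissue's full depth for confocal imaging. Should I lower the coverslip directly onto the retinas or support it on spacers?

Best answer: People usually worry about pigment fluorescence in whole mounts, but your white eyes remove that problem.

Your lighting is gentle, and gentle conditions can hide a defect that needs provoking. This mutant's Arl8 enlargement needs light, probably through rhodopsin turnover, so comparisons with controls call for 12-hour days at 2,100–2,500 lux and dark nights. At 300 lux, the enlargement may well be absent.

That can only mislead someone who is drawing conclusions from the compartments, however. You are asking whether glass flattens the tissue, and it will do so whatever size the lysosomes are. Use the flies as they are, and rest the coverslip on spacers about as thick as the retina.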